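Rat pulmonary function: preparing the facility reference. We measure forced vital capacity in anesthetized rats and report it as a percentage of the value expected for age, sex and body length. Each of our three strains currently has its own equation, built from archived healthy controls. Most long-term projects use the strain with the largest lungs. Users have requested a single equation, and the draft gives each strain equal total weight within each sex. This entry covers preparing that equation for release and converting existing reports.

1. Tabulate the weighted strain mix by sex and age band. A strain's share is its weight × its count in the band, divided by the sum of those products over all strains. This is the key check, because equal overall weight does not ensure equal shares at each age. If the large-lunged strain dominates old age, the fit can absorb its growing share as better preserved capacity.

2. Plot the draft against all three strain equations across the ages and lengths we test, separately by sex, and record any crossings. Do not assume that it lies between them, since a refitted curve has no such bound. In human spirometry, pooled GLI 2023 FVC at average height exceeds even the highest GLI 2012 prediction, the European one, after about 78 in women and 91 in men. Changing composition is the likely, though unconfirmed, cause. Any crossing ages for rats must come from our own curves.

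3. Convert reports individually, multiplying old percent predicted by old prediction / new prediction. Wherever the draft exceeds a strain's equation, those rats lose points with no change in their lungs. One correction factor per strain would conceal this dependence on age.

4. Compare relative monthly decline, 100 × [P(age) − P(age + 1)] / P(age), with P as predicted capacity and age in months. Negative values indicate growth. If the draft falls more slowly or rises faster, a rat following its own strain's curve will appear to deteriorate.

5. Repeat the scoring with a fixed, equal average of the three strain predictions. This comparator keeps the same mix at every age and cannot leave their range. Report both versions whenever they support different conclusions.

6. Mark age bands with few controls as uncertain. Comparing equations cannot establish which describes healthy aging better. To test whether composition explains a discrepancy, refit with strains balanced within each band where all are represented, and see whether the gap shrinks.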